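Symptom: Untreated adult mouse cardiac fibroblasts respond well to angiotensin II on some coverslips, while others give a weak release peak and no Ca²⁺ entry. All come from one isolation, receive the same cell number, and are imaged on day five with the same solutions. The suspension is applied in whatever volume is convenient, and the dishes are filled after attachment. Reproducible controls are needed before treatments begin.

The uncontrolled seeding volume is the clue. Equal cell counts do not ensure equal density, which is attached cells divided by wetted area. Ten thousand cells yield about 500 per mm² across 5 mm, but only about 60 across 15 mm. Thinly populated cultures take on myofibroblast traits within days and can lose measurable entry, so remaking solutions is unlikely to help.

To confirm the cause, count nuclei per area on good and bad coverslips, and stain parallel ones for α-smooth muscle actin. This marker accompanies weak signaling but is not proven to cause it.

To correct it, adjust cells pre-plated for 24 hours to 1,000 per µL. Dispense exactly 10 µL centrally on dry glass, keeping the diameter to 6 mm or less. Protect the drop from evaporation during one to two hours of incubation, then gently supply 1–2 mL of medium. Choose interior fields exceeding about 300 cells/mm².

That value is approximate and thinly documented, so run a density series if failures persist. Also check for TGF-β exposure, which weakens responses even in crowded cultures.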